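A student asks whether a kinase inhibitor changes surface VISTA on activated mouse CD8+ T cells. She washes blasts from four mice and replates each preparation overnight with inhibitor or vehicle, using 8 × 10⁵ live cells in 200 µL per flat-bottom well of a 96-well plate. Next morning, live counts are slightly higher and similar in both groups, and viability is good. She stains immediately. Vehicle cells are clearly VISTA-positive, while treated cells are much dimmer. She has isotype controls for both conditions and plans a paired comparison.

Question 1. When can an overnight replating step lower VISTA by itself?

Answer. This happens when activated mouse CD8+ T cells are seeded at less than about 3 × 10⁶/mL, as in an ordinary split to 0.5–1 × 10⁶/mL. Surface VISTA then fades within a day, whereas dense cultures retain it for at least three days. The loss can be wrongly credited to activation, or to a treatment if the groups differ in density. The boundary is approximate and rests on one laboratory's work, so control staining is a useful check.

Question 2. Could that explain the dim cells here?

Answer. No. Dividing 8 × 10⁵ cells by 0.2 mL gives 4 × 10⁶/mL, which is above the boundary. Both groups began at that concentration, their live counts remained comparable, and neither waited in dilute culture before staining. The vehicle cells also went through the same activation, wash and overnight incubation and are still positive. She has no reason to change the plating or repeat the experiment at other densities.

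Question 3. How should she analyze and interpret the data?

Answer. She should carry out her planned comparison. First, she gates live, single CD8+ cells consistently across samples. Second, she subtracts the matching isotype median fluorescence from each VISTA median. Third, she averages any replicate wells, leaving one value per mouse per condition. Fourth, she calculates inhibitor minus vehicle for each mouse and plots the four pairs. Finally, she reports the mean difference with its 95% confidence interval, using a paired t test if roughly normal differences are a reasonable assumption.

A consistent decrease supports the straightforward conclusion that the inhibitor lowers surface VISTA under these conditions. As with any surface stain, it does not reveal whether synthesis, trafficking or degradation changed.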